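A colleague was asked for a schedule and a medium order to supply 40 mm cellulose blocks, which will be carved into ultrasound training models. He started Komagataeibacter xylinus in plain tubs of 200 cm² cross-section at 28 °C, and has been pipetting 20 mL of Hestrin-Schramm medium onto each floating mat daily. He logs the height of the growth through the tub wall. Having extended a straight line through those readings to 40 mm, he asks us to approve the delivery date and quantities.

Rising height readings can come from one thickening mat or from separate mats piling up. In these tubs a pile is likely, because even his 1 mm feed can push an unsupported mat under and let another grow overhead. Loose sheets cannot be carved as a block, so the forecast should wait. He should cut one culture from top to bottom and push sideways on the layers. Bonded banding is harmless, whereas sliding means failure.

The schedule should assume a restart with anchored cultures. He should fasten woven stainless mesh firmly and level in each tub, then pour inoculated medium up to it so that the first mat grows into the weave. The openings should be near 1 mm, since cellulose does not take hold in 0.2 mm mesh and 2 mm mesh costs more material at harvest. That preference is qualitative, so he should check hold and peeling in a spare tub.

With the mat established and the mesh left in position, his feed is right: 0.1 × 200 = 20 mL daily. He can provisionally budget seven weeks of feeding and about 1 L per tub, plus the start-up time and initial fill, then refine both from the new readings.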